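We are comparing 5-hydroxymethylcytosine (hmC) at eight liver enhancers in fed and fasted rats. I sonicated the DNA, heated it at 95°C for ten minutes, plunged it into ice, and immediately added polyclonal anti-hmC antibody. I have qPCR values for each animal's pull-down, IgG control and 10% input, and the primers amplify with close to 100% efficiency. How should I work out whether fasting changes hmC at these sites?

The usual approach is to compare percent input, and its weakness appears when the antibody meets double-stranded DNA. There, binding can depend on the cytosine across the CpG. At least one polyclonal recognizes hmC facing methylcytosine or hmC but largely overlooks hmC facing unmodified C. You heated and snap-cooled your fragments before adding antibody, however, so there was no partner strand to influence capture. The standard calculation is right for your samples.

First adjust the input Ct by subtracting log2(10), or 3.32 cycles. Then calculate percent input as 100 × 2^(adjusted input Ct − pull-down Ct). Do the same for IgG, and confirm that each enhancer is recovered clearly above that background.

Average technical replicates within each rat. Compare fed and fasted animals at each enhancer using log-transformed recovery, with the animal as the unit of replication, and correct for eight comparisons. Report the fold changes and confidence intervals as relative hmC enrichment. These data cannot say what each hmC was originally paired with, but you do not need that to answer your question.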